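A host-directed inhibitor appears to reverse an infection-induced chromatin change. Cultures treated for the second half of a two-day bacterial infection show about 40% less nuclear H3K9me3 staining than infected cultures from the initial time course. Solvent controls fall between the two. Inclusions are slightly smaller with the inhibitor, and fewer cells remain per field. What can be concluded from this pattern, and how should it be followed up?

The inhibitor may lower H3K9me3, but this does not yet show reversal. The 40% comes from a comparison across experiments, and the intermediate solvent controls suggest that part of it reflects solvent, handling or staining batch. If this is Chlamydia and dosing meant replacing the medium, refeeding alone can blunt late histone hypermethylation, possibly by restoring demethylase cofactors. Only the difference from concurrent solvent controls can be attributed to the drug. Even that could reflect loss of heavily infected cells, slower bacterial growth or a general effect unrelated to infection.

I would follow up in this order:

1. Repeat with mock and infected cultures, each untouched, given fresh medium only, given solvent or given inhibitor, in three independent experiments. Dose into the existing medium, and stain and image everything together. Whether refeeding lowers H3K9me3 specifically is uncertain, so compare the untouched and fresh-medium cultures.
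2. Fix a set at 24 h, when treatment starts. Reversal means falling below an already elevated level, whereas holding steady means preventing a further rise.
3. Titrate the inhibitor, counting attached and dead cells. A reduction at a dose that preserves cell numbers argues against toxicity.
4. Measure H3K9me3 per nucleus with inclusions masked, comparing cells with similar inclusion sizes. Confirm by western against total H3.
5. Measure bacterial genomes and infectious progeny, since inclusion size can understate a growth defect.

If the effect survives, confirm the target with an unrelated inhibitor or knockdown. If it tracks bacterial growth, slow growth comparably with an antibiotic. A similar fall would favour an indirect effect.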